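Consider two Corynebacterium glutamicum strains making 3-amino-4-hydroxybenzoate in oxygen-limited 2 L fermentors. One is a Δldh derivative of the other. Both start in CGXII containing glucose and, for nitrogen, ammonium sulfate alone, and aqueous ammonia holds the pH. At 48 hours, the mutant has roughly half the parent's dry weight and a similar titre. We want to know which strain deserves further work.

Titre equals biomass times product per biomass. Equal titre from half the cells therefore means twice the product per biomass, so shortlist Δldh.

Next, ask whether its biomass can change. Each acid equivalent draws about one ammonia, so losing lactate also cuts nitrogen delivery. Urea supplies nitrogen and CO2 independently of acid, and can restore near-parental growth. Before blaming redox balance, run both strains in replicate with and without 5 g/L filter-sterilised urea. Check this directly, because evidence is narrow and the mechanism unproven. If growth recovers, compare both in fed-batch with urea, expecting less than a twofold advantage.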